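Because cellular processes are linked, inhibiting one often moves another. Streptomycin stops protein synthesis in leaf chloroplasts, yet also delays clearance of the pigment zeaxanthin by an enzyme made elsewhere. The effect seems indirect, possibly a response to interrupted repair of the photosynthetic machinery.

In neurons, T-type calcium channel blockers also shrink the dendritic voltage spike. A smaller spike should open fewer channels of other kinds, so the calcium lost probably overstates the target's share. In each case, a supposed bystander changes.

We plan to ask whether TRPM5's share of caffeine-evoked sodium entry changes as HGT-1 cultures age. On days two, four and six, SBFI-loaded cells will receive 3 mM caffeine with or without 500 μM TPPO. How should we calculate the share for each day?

Any formula using these two groups treats the other sodium pathways as bystanders, like the pigment enzyme or the spike. If TPPO increases their contribution, the shares will be too small, and their trend may have nothing to do with TRPM5.

Here, expect negative shares. This TPPO dose alone approximates caffeine's signal, and the combination roughly doubles it, although TRPM5 knockdown removes most of the caffeine response. Nicotine's baseline shift and 9-phenanthrol's overlap with SBFI also confound tests of TRPM5 or TRPM4. Use knockdown, verified by qPCR at each age. From the fluorescence ratios, calculate response = R(caffeine)/R(vehicle) − 1, then report 1 − response(knockdown)/response(control) beside that day's silencing efficiency.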